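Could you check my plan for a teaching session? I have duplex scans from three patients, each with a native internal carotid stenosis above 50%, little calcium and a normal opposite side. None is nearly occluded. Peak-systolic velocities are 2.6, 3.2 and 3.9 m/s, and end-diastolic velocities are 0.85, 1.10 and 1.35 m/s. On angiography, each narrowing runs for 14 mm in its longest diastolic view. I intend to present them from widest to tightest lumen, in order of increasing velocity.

Your order is sound. Ranking by velocity becomes misleading when lesions differ in length. From about 7 mm upward, longer carotid stenoses tend to produce faster jets at the same lumen area, although viscous resistance would suggest the reverse. In a mixed set, you would model velocity against length divided by area to keep long lesions from looking too tight. Yours all measure 14 mm, so allowing for length cannot change their order.

Go ahead in the usual way.

1. Review the stored traces. Confirm that the Doppler angle was 60 degrees or less and that angle correction was applied consistently.

2. Confirm that the sonographer moved the sample volume through the whole narrowing and recorded the highest velocities. Avoid beats that follow an ectopic contraction.

3. Sort by peak-systolic velocity. Present the 2.6 m/s case as the widest, the 3.2 m/s case next and the 3.9 m/s case as the tightest.

4. Cross-check with end-diastolic velocity. Your values rise in the same sequence, so there is no disagreement to investigate.

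5. Label the result as a likely order of severity. Blood pressure and cardiac output also affect velocity, so the traces do not give exact areas and should not decide treatment alone.

6. Show each angiogram beside its waveform, so that students can compare the anatomy with the Doppler reading.

If you add cases later, record the total length of each narrowing before placing it in the sequence. Laboratories have had mixed results on the length effect, so check it in your own archive by seeing whether longer lesions run faster at similar reference areas. The three cases you have now need no adjustment.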